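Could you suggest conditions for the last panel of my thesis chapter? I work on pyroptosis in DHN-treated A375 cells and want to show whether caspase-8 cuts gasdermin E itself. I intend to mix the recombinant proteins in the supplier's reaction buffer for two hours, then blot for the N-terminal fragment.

Run the digest at pH 6.5, with a matched pH 7.4 reference. DHN acidifies these cells, and caspase-8 cuts gasdermin E markedly better at the lower pH, so standard buffer alone could make a direct substrate look poor.

Start with 2 µM substrate, with and without 100 nM enzyme, in MES/HEPES caspase buffer adjusted at 37 °C. Compare samples from 0, 30 and 120 minutes on one blot. At pH 6.5, a caspase inhibitor and the D270A substrate should each abolish the fragment. Show both pH values, labeled, in your panel.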